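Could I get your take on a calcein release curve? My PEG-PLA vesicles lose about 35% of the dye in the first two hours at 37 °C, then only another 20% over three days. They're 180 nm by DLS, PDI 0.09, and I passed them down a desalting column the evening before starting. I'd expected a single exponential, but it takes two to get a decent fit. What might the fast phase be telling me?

My best bet is that the fast phase is calcein that was already outside the lumen when you started, either leaked overnight or loosely bound to the surface. The slow phase is then your real membrane permeation. In order of likelihood, I'd consider these causes:

- Free or adsorbed dye was present at the start. Desalt immediately before the run, keeping the load small and collecting only the front of the vesicle peak. If you measure release by dialysis, run free calcein alone too, because crossing the tubing can itself take a couple of hours.
- Warming triggers a burst. Hydrated, short PLA blocks can have a glass transition near 37 °C, so the membrane may leak while it relaxes. Holding the vesicles at 37 °C for two or three hours before the column should remove that phase.
- An osmotic mismatch stresses the membrane until enough solute escapes. This matters most with self-quenching calcein loads, so match the osmolality of the column and release buffers to the loading solution.

To tell them apart, store a batch overnight as before, then spin-filter an aliquot and measure the filtrate, checking recovery with a free calcein standard. If it accounts for around a third of the total dye, you have your answer. Otherwise, desalt again into matched buffer and follow release at room temperature and 37 °C. A burst only when warm points to the membrane, while losing it at both suggests surface dye or osmotic stress.

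If it survives all that, you may have a leaky subpopulation or solid particles carrying dye near their surface. A PDI of 0.09 doesn't exclude either, and cryo-TEM is the next step. Report the burst fraction and slow rate separately, using a fully lysed sample as 100%. Check that lysis is complete, because Triton doesn't always break up polymersomes.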